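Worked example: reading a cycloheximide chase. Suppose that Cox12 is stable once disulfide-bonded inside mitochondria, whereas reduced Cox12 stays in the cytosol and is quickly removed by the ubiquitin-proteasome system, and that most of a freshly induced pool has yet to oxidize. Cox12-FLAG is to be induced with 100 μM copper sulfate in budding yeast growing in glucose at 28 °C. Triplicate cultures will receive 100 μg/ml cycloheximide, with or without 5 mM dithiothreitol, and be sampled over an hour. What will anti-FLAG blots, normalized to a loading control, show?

Cox12-FLAG will disappear faster and more completely with dithiothreitol. Without it, the band should fall at first and then level off as a stable fraction remains. With it, the band should keep fading towards a much lower level over the hour.

Cycloheximide stops new synthesis, so the blot follows protein already present. Most of that protein is still reduced and has two competing fates. It can enter mitochondria and acquire its disulfides through Mia40, which protects it, or it can be ubiquitinated and destroyed in the cytosol. Dithiothreitol blocks oxidative trapping, leaving molecules that would have been rescued exposed to the proteasome. Any protein that had already folded inside mitochondria may persist as a faint residual band.

Could dithiothreitol instead change the degradation machinery, given that E1 and E2 enzymes use active-site cysteines? Those cysteines work in the reduced state, and the cytosol already maintains them that way with millimolar glutathione, so 5 mM dithiothreitol should have little effect on them. It does cause endoplasmic reticulum stress, but cycloheximide prevents that response from producing new proteins. Neither effect is likely to rival the direct loss of Cox12's route to stability.

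Normalize each lane to its loading control and then to time zero. The plateau without dithiothreitol estimates the fraction that reaches the oxidized state, and the late gap between the curves approximates the fraction that oxidation rescues during the chase.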